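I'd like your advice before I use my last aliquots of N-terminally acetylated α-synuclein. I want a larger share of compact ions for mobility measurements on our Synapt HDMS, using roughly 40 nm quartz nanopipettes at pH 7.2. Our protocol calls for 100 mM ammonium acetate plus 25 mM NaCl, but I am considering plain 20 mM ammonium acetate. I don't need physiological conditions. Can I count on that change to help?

Yes. With this protein, pH and emitter, low salt gives a larger share of compact ions, although some extended ones remain. Your current recipe works against you, because NaCl can almost eliminate the compact population. That shift reflects the chain expanding in solution and is not set by sodium adducts. The likely reason is screening between its oppositely charged ends.

Make both changes, as they matter more than anything else here. Leave out the NaCl, and reduce ammonium acetate to 20 mM. The dilution alone should lower the mean collision cross section by about a tenth.

Spray at 1.0 kV capillary, 30 °C source, 18 V cone and 5 V trap. Save a little protein for one run in your old buffer, to confirm the direction in your hands. Compare the two by summing intensity-weighted cross section distributions over all charge states. Don't read the difference as the amount of shrinkage in solution, since salt may affect charging too.

Put the remaining aliquots into 20 mM ammonium acetate without NaCl.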